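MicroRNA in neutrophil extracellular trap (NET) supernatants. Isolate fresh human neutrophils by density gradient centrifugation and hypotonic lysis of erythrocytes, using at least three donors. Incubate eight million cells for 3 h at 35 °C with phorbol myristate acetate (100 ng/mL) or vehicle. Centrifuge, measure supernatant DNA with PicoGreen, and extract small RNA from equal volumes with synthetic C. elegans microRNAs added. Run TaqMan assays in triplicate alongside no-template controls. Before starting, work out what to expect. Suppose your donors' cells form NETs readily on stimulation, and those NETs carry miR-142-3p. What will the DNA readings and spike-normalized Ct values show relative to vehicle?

I'll follow the microRNA from the cell to the tube. After three hours of PMA, many cells should have released chromatin carrying miR-142-3p. The largest loss comes next, because intact NETs cling to plastic and cells, and some will pellet. Without a nuclease step, I recover only fragments and loosely suspended material. To erase the difference, though, that loss would have to be nearly complete. Eight million cells contain roughly 50 micrograms of DNA, so even 1% gives about 500 nanograms, which PicoGreen reads easily. With an ordinary low-speed spin, I expect enough to remain, while vehicle cells keep most of their DNA inside.

Could the microRNA then be degraded? Neutrophils release RNases, but protein binding should protect a useful fraction of this abundant species. Extraction frees it from those proteins, and spikes added after the denaturant correct for subsequent recovery without cancelling the biological increase.

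I expect higher DNA readings and lower spike-normalized miR-142-3p Ct values with PMA, with raw spike Ct values about equal. The readings will understate total NET material, and some of the extra microRNA may come from vesicles or ruptured cells, so the increase alone won't prove that it sits on NETs.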